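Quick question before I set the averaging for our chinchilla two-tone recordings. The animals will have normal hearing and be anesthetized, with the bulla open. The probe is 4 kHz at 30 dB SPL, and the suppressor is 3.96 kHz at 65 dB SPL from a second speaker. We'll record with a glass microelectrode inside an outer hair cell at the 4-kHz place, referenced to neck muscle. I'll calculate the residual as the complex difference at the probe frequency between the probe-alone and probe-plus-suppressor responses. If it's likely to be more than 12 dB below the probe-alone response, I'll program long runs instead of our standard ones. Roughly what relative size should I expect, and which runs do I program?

The expectation of a small suppression residual comes from ear-canal emission recordings, where the probe-alone signal is mostly stimulus sound that the suppressor cannot remove. Round-window recordings have a similar limitation, because many basal cells respond almost linearly. What matters for you is whether a comparable unsuppressible component exists inside one outer hair cell.

There should be very little. That cell's receptor potential follows its own bundle motion, and at 30 dB SPL at the characteristic frequency, that motion depends heavily on cochlear amplification. Your suppressor is only 1% lower in frequency and 35 dB stronger, so it controls the gain over essentially the same region. With compressive growth of 0.2 to 0.5 dB per dB, the probe response should fall by roughly 17 to 28 dB, and transducer saturation could add to that.

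The residual is the part removed, so strong suppression makes it large. If 5 to 15% of the probe response survives with unchanged phase, the residual is 85 to 95% of the original. A phase rotation only increases that difference. To fall 12 dB below the probe-alone response, the residual would require at least three quarters of the response to survive, which is implausible in a sensitive cochlea.

Membrane and electrode filtering attenuate 4 kHz, but equally in both conditions, so they cancel in the ratio. The neck reference admits some extracellular microphonic, but at this probe level much of that is also locally generated and suppressible. Separate speakers keep source intermodulation from imitating suppression.

Expect a residual nearly as large as the probe-alone response, about 1 dB below it and very likely within 3 dB. I am confident it will clear your 12 dB criterion, so program the standard runs.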